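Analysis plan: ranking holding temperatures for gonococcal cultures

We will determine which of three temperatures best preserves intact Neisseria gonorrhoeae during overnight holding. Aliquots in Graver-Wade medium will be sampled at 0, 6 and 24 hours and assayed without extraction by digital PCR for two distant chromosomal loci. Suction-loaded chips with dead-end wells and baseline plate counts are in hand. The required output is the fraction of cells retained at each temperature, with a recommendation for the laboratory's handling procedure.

These gonococci will still be whole when they reach the assay, and alkaline PCR reagents can lyse them. Premixing would scatter their DNA before partitioning, making assay damage look like storage loss. If holding changes their fragility, the error will not cancel against baseline and could reorder the temperatures. Fast pipetting merely shortens the exposure.

Every aliquot will therefore enter the chip in medium alone, diluted to about 0.1 cells per well and only partly filling the wells. Concentrated PCR mix will follow to reach about 1x, and then oil. Any reagent-induced lysis will thus leave both loci together. Cycling will begin with 10 minutes at 95°C.

Cells per well will be calculated as ln[q0/(qA × qB)], where qA, qB and q0 are the fractions negative for each locus and for both. We will multiply by well count and dilution, divide by the suspension volume in those wells, and rank temperatures by concentration relative to time zero.

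Baseline plating will check recovery, and matched supernatants will reveal double positives from free DNA. Because the gain over rapid premixing is uncertain, we will also run premixed aliquots.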